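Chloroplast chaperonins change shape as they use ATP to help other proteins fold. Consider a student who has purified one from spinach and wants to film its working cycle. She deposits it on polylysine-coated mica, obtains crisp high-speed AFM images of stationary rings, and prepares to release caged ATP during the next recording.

The polylysine is what would catch an experienced microscopist's eye. It steadies the rings but may also restrain their subunits or capture ATP, making active protein look idle. She should try uncoated mica, soaked in 1 M KCl for 30 minutes and rinsed into imaging buffer. Rings may then wander, so she should locate them frame by frame and average about ten aligned particles at each time after release. Because proteins differ, she should compare surfaces under otherwise identical conditions and keep the weakest attachment that still allows imaging.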